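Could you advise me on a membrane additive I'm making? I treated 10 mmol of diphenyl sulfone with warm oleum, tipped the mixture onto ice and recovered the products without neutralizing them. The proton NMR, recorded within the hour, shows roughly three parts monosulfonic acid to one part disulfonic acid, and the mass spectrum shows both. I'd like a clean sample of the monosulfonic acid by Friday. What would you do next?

The standard course is to accept the crude ratio and separate the products, and its one weakness is that it assumes they stay unchanged after workup. That fails for a hydroxyl-rich arene such as emodin. About three hours in acetonitrile/hexane without heating turns all its di- and trisulfonated material into one monosulfonic acid, so there it pays to wait.

You started from diphenyl sulfone, however, in which both rings are strongly deactivated. Removing a sulfonic acid group would take forcing conditions such as hot aqueous acid, and the residual acid in your flask won't do it at room temperature. Your ratio stands, so go ahead today.

1. Develop a water/acetonitrile gradient on an analytical C18 column. The more polar disulfonic acid should elute first.
2. Scale up the separation, pool the clean monosulfonic acid fractions and remove the solvent.
3. Confirm identity and purity by NMR and mass spectrometry.
4. For future batches, reduce the sulfur trioxide charge or the reaction time, since your selectivity has to come from the sulfonation itself.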